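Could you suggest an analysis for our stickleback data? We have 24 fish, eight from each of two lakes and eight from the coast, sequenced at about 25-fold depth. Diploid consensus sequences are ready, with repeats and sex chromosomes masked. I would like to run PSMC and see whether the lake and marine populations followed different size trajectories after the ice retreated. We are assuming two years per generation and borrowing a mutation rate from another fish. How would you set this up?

Run three interval patterns on every fish, and let each fish have whichever one gives the least extreme isolated peaks. An unsplit first interval can yield a spurious recent boom. Splitting often removes it, but can also generate one in a previously clean genome, even from the same lake. One blanket setting could thus hand you a false contrast between habitats.

1. Keeping the other options identical, set `-p` to `"4+25*2+4+6"`, then `"2+2+25*2+4+6"`, then `"1+1+1+1+25*2+4+6"`. You need the first even when the others match, because only it can expose a peak that both splits introduced.

2. Plot the three results together for each fish, and look for one recent step towering over those beside it. If any pattern makes it disappear, regard it as a likely artifact.

3. Rank the runs by the ratio of that step's Ne to the higher adjacent Ne, preferring the lowest. There is no established threshold. Stay with the unsplit run when nothing protrudes, and do not choose against multi-interval rises or for the postglacial story you expect.

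4. Verify that the patterns agree about older times and that fish from one site resemble each other after selection. Bootstrap each under its chosen pattern. A narrow peak present in every run remains unresolved. Reserve explanations involving expansion, structure or admixture for wider features that withstand the comparison.

5. Publish the chosen curves, your rule and a list of patterns by fish, with the remaining runs as supplementary plots. Claim a lake–marine difference only if it also holds under a common pattern.

Your borrowed mutation rate cannot cause or cure a spike, but if it is twice the true rate, all dates will be halved. Disregard roughly the last thousand generations, or 2,000 years for you. This approach rests on evidence from a single mammal species and cannot guarantee the true history, so test the younger trends with SMC++ on each population.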